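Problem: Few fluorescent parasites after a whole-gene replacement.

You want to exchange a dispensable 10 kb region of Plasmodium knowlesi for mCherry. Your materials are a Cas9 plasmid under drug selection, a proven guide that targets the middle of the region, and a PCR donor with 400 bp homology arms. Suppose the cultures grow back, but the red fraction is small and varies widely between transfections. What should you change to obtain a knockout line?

Most people would first add a second guide or screen many more clones, expecting editing to collapse with distance as it does in other organisms. In P. knowlesi, however, the edited share of survivors drops gradually over kilobases, and one central cut can support a 10 kb replacement.

Look at the arms. Yours lie 5 kb from the cut, where 400 bp gives poor, inconsistent yields even though it works well next to a cut. Longer arms win back much of that loss.

1. Keep the guide and remake the donor with 800 bp arms.
2. Transfect and select for the Cas9 plasmid as before.
3. Count red parasites after regrowth, because free donor can produce a signal earlier.

Plan on roughly half of the survivors being edited, although that figure comes from a single locus and guide and your gain may differ. The culture will still be mixed, however bright its junction PCR band looks. Clone it, and keep clones that show both correct integration and absence of the original region.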